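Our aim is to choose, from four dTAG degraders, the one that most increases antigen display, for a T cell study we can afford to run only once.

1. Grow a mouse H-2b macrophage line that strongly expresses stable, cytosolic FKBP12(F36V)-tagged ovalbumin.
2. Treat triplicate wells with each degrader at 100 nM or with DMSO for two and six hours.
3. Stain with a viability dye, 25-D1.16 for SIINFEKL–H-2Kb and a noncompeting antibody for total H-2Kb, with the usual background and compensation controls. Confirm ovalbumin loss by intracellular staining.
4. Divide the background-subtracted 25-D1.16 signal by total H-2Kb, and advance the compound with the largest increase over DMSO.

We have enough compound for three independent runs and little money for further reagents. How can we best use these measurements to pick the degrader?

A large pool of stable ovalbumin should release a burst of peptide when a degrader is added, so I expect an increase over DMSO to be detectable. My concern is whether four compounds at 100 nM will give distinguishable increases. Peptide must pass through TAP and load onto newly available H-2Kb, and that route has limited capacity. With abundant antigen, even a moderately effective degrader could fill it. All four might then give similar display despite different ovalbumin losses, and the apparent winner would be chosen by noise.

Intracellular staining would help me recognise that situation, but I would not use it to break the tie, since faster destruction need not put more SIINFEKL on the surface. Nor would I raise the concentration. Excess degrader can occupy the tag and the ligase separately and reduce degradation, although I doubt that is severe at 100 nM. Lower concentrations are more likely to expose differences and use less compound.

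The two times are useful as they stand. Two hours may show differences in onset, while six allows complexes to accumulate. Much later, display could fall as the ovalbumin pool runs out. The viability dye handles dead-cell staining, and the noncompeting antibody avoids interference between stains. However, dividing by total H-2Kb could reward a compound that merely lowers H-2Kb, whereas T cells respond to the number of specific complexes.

Could a good degrader also move that denominator upward? H-2Kb needs a suitable peptide to leave the endoplasmic reticulum efficiently and remain stable. If peptide is in short supply, a burst of a strong binder like SIINFEKL could bring extra molecules to the surface. Total H-2Kb would then rise because the compound worked, and dividing by it would remove part of the benefit, perhaps most for the best compound. A raised total would not by itself indicate a nonspecific effect.

A shared ceiling is only a possibility, and compounds that truly tie at 100 nM would serve equally well at that dose, so I would keep the planned concentration and triplicates. I would rank by the increase in background-subtracted 25-D1.16 signal over matched DMSO at six hours, averaged across the three runs, and report total H-2Kb separately. If that total rises and parental cells are available, I would treat a few wells of them with the leading compound. A flat total there would support an effect that depends on the antigen.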